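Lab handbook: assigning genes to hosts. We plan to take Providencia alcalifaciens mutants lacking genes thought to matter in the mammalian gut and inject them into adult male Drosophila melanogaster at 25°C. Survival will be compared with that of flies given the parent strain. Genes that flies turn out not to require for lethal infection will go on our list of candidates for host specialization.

1. Inject both strains at about 30 colony-forming units (CFU) per fly and at about 10. In this system, a mutant can match its parent at 30 yet kill later and less often at 10, so the higher dose alone could falsely suggest specialization.
2. Check that the lower dose spares a few parent-infected flies. If all die, reduce it before judging anything.
3. Inject the strains on the same day and plate every inoculum, because a shortage of live cells can imitate attenuation.
4. Use over 50 flies per group, with a buffer control to reveal deaths from wounding.
5. Count survivors every 2–6 hours for about four days to capture delays, and compare curves by log-rank test.
6. Test every apparently normal mutant at both doses. Catching one defective mutant at 30 CFU does not clear the others.
7. Repeat any low-dose difference at matched counts, then complement the mutation to tie it to the gene.
8. List a gene as a candidate only if both comparisons overlap, and record "no difference detected" with the doses tested.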